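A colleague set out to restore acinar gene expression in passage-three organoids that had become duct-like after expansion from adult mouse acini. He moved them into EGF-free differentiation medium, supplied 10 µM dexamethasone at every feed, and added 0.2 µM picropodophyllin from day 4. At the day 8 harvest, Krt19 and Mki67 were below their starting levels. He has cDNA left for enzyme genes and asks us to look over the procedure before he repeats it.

Both drugs were present after day 4, when they hinder the maturation they would earlier have triggered. Krt19 and Mki67 fall even under prolonged treatment, so their decline can hide a blunted enzyme response.

For the repeat, he should give dexamethasone and picropodophyllin together, at his current concentrations, on days 0 and 2. On days 4 and 6, he should replace all the medium with differentiation medium lacking both. Keeping a few wells on his old schedule will let him judge the change by Amylase and Cpa1 on day 8.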